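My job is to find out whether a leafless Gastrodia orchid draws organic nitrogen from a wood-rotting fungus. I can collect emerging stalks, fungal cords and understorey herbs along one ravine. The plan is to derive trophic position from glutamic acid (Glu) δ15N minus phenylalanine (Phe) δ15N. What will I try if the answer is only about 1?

I'd be relying on an internal control that has passed through the very organism I'm testing. If the organism alters the control, the corrected number reports that alteration too. Yeast repair assays have this trouble: a control plasmid can fail in Pif1-deficient cells, probably because of its telomere repeats, leaving the repair ratio inflated or undefined.

My control is Phe, and its error runs the other way. On the sparse evidence available, fungus-fed plants raise it 11–20‰ above their fungus, probably by deaminating part of the pool, and leave Glu nearly alone. Subtracting it would have me dismiss a real fungal supply, however often I repeated the run.

So I'll keep the two apart. I need replicate 2 × 2 m plots, each providing fungus-free stalks, clean cords and several autotrophs. For each amino acid I'll calculate orchid minus autotroph mean, and orchid minus fungus. I'll count uptake as supported if both stand clearly above the herbs and Phe has gained more than Glu over the cords.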